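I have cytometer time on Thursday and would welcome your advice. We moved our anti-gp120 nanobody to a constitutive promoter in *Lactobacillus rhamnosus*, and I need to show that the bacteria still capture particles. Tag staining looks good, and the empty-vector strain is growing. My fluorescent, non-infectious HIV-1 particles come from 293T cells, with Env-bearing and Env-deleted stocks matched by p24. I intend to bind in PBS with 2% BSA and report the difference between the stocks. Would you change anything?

Particles lacking Env can stick to lactobacilli more than particles carrying it, probably because producer-cell glycoproteins bind bacterial lectins that BSA leaves free. Your subtraction could therefore hide real capture.

On Thursday, put both stocks on both strains, with and without 50 mM methyl-α-D-mannopyranoside in the binding buffer. The sugar should remove roughly four-fifths of the Env-deleted signal and spare nanobody capture. It has not been widely tested, so check both effects. Then report the four values with sugar, taking display minus empty vector with Env-bearing particles as your answer.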